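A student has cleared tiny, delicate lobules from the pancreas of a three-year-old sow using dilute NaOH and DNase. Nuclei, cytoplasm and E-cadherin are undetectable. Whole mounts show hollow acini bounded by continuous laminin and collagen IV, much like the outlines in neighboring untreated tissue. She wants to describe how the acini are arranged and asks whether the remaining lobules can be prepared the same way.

The choice follows from what holds a scaffold open. Before extraction, cells and matrix share that job. Afterward, the matrix does it alone, so the final image depends on whether it can support itself.

In embryos and newborns it may be unable to. The result is a dense scaffold with broken basement membranes, and the remedy is a short EDC crosslink before the cells are removed.

This donor, however, was three years old. The lobules are small, but their matrix is mature, and the hollow acini show that it stands unaided. Crosslinking would have no collapse to prevent and could attach cell-surface proteins to the scaffold.

She should therefore keep her procedure. She can agitate the remaining lobules in the same NaOH solution just until transparent, rinse, digest with DNase and wash as before. For each batch, she should repeat the stains for cell remnants and compare the laminin and collagen IV outlines with untreated tissue. She can then describe the acinar arrangement from confocal stacks.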